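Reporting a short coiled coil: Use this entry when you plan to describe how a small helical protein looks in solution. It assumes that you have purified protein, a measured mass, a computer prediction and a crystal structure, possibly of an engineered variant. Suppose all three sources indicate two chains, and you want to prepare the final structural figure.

1. Check that all three describe one sequence, because mutations can change assembly. Otherwise, compare masses at about 1 and 10 mg/ml, and don't borrow folds across differing chain counts.
2. Collect size-exclusion-coupled small-angle X-ray scattering on your target, because mass misses shape. For human TEX12's wild-type core, extended dimers overshoot solution length up to twofold.
3. Extract maximum length and cross-sectional radius, since roughly 8–9 Å suggests two helices and 10–14 Å suggests four.
4. Keep extended models that match both values and the whole curve. For short, thick dimers, fit folded-back models.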